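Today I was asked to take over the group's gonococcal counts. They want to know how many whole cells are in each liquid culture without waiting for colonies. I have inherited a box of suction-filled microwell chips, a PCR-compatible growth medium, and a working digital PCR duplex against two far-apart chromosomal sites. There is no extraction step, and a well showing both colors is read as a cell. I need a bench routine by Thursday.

I am relying on each cell staying whole until it reaches a well, so what does it touch on the way? Ordinarily it would sit in master mix, which can lyse gonococci. Its fragments would drift apart and I would record free DNA where there had been a cell. I could add the cells last and rush, but they would still be exposed.

So I will change the order. I will partly fill the wells with cells in fresh medium, about one per ten wells, follow with mix concentrated enough to finish near 1x, and seal with oil at once. Lysis then keeps both sites together. My program will start with 10 minutes at 95°C.

My estimate per well is ln[q0/(qA × qB)], using the double-negative fraction over the product of each site's negative fraction. I will multiply by wells and dilution, then divide by the suspension volume they received.

First I must test for washout, plate a dilution series and run supernatant for background. I do not know how much a quick premix would lose, so I will run one alongside.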